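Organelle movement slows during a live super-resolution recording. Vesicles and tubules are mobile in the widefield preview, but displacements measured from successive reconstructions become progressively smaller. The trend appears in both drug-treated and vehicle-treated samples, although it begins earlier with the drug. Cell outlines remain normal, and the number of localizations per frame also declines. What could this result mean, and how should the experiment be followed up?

The most likely explanation is light-induced damage, which can slow transport well before cell outlines change. The drug may sensitize cells, but you can't yet conclude that it affects motility. There are three possibilities to separate:

- Phototoxicity would mainly affect illuminated cells. Reduce 405 nm light first, then excitation power and duration, and record in short bursts. If you're imaging UnaG under intense 488 nm light, well-buffered glucose oxidase and catalase with bilirubin can protect cells, probably by limiting reactive oxygen. Check that it preserves movement in yours.
- Falling localization counts could bias tracking, because sparse, fast objects get lost while stationary ones persist. Randomly thin the early data to match the late counts and reanalyse. If the slowdown reappears, compare only at matched density.
- Deteriorating medium would affect the whole dish. Check temperature and pH. An oxygen scavenger can acidify the medium and deplete ATP, so if unilluminated cells also slow, strengthen the buffering or try without it.

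The quickest experiment is to take low-power widefield movies before and after a normal recording, in both the recorded cell and a distant one. Slowing only in the recorded cell indicates light damage, slowing in both implicates the environment, and slowing in neither points to analysis.

Then compare drug and vehicle at matched treatment times in at least three independent experiments, including minimally illuminated controls. Check whether the drug absorbs at your laser wavelengths. If no localization settings preserve movement, measure motility by spinning disk or SIM and reserve localization imaging for structure.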